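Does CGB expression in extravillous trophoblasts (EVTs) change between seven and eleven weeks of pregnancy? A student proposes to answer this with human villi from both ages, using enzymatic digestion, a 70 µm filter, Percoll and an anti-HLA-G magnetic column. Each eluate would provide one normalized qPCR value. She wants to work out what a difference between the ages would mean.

The usual approach credits the whole lysate to EVTs, but the column can also retain CGB-rich syncytial fragments. If these supply a share w of the RNA, then

measured level = (1 − w) × EVT level + w × fragment level.

A change in w alone can therefore mimic an age effect. Before lysis, examine about 600 Hoechst-stained objects per eluate, telling multinucleated fragments from clumps. If fragments appear, pipette out a small sample of the smaller mononucleated cells under a microscope and confirm EVT identity. If their CGB is clearly below the eluate's, compare ages using picked cells.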